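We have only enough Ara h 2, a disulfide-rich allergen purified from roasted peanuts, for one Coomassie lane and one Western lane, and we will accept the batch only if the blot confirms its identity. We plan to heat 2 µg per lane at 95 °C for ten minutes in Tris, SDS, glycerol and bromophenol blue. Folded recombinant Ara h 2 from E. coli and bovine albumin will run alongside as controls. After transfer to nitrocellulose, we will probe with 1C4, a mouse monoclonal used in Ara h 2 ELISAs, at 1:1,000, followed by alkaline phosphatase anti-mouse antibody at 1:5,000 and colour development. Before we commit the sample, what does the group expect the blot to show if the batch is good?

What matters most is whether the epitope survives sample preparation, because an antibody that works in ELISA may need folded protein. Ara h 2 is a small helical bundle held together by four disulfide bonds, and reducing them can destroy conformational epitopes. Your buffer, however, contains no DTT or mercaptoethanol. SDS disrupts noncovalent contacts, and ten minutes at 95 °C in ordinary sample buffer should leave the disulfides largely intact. That helps only if 1C4 needs those bonds, which its use in ELISA does not establish. With the batch riding on one lane, could you trust a negative result? Your recombinant will confirm that transfer and development worked, but its source and processing differ from your sample's, so it cannot confirm that the natural epitope is available.

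Nothing in your description predicts what comes next, which has been observed experimentally. Without reductant, 1C4 can overlook Ara h 2 from roasted peanuts completely while still staining the recombinant. Reduction makes the natural protein detectable. Support for this is narrow, and the mechanism has not been established.

I would therefore expect a real chance of wrongly rejecting a good batch. Put 300 mM DTT in your 4× buffer and mix one volume with three of sample before heating. You should then probably see two bands around 16 to 18 kDa, a positive recombinant and blank albumin. Should your sample stain only with Coomassie, try a polyclonal antibody on the membrane before deciding against it.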